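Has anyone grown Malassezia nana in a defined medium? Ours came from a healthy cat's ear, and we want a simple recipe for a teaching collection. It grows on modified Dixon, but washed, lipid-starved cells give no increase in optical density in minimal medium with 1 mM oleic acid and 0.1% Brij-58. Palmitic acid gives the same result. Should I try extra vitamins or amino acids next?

Test the detergent before adding nutrients. Two relatives of your yeast, M. furfur and M. pachydermatis, show this same failure after starvation, yet thrive on the same acids in 1% Tergitol NP-40. The success of Brij-58 with fatty acid auxotrophs of Saccharomyces does not transfer to them, and slight growth in older recipes may have come from residual lipid. This is known for only one strain of each, so M. nana needs its own check.

Split one starved suspension, prepared without Tween, among four conditions: your Brij medium with and without 1 mM palmitic acid, and 1% Tergitol medium with and without it. Add the acid to the latter from a warm, filtered 10 mM stock in 10% Tergitol. Do not substitute Nonidet P-40. Shake at 33°C and track OD600 for at least 72 hours against matching uninoculated wells. Also put some cells back into Dixon to confirm that they survived.

If only Tergitol plus palmitic acid supports growth among the four, you have your recipe. If viable cells fail throughout, explore other carriers and nutrients.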